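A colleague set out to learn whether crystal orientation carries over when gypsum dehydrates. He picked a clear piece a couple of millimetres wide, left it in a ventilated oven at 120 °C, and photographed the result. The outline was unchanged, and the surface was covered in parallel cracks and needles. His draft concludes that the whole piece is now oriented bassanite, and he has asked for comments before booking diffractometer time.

**Review**

The photographs support a claim about the surface only. Inside a piece this big, bassanite is likely to be essentially random, apparently because confined water dissolves the gypsum and new crystals grow from the liquid. Diffraction alone would then invite the opposite mistake of denying inheritance altogether.

The essential revision is to add a sample made micrometre-sized before it is heated, so that water can escape throughout.

1. Powder part of the original gypsum until it passes 35 µm mesh, reserving some whole pieces. Give both an hour at 130 °C.
2. Weigh before and after. The fraction converted equals the percentage loss over 15.7, while a loss close to 20.9% reveals soluble anhydrite, which soon rehydrates to bassanite in air. Protect the samples with dry nitrogen.
3. Spread the fines on carbon-coated TEM grids from absolute ethanol, and record diffraction straight away at various points on various grains. Inheritance is supported when a former single crystal, now porous, still diffracts as one.
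4. Keep exposure short, preferably below about 3,000 electrons/Å². Fading of the weak odd-l h0l spots marks conversion to insoluble anhydrite. Test newly appearing rings against CaO before calling them bassanite.
5. Obtain pole figures for the whole pieces using Mo-Kα radiation, an area detector and a complete revolution in 5° increments. Expect little texture.
6. Stop one piece after 30 minutes at 100 °C, while light still passes through. Search its interior for cavities and unaligned fibres as signs of solution growth.
7. Specify the cell. The product's c-axis should follow gypsum [101] in I2/a or I2/c, equivalent to [100] in C2/c, but an exact claim needs the parent indexed too.

The draft should acknowledge that this design changes technique along with size. A thickness series on one instrument would separate the two and locate the unknown crossover. Other gypsum sources and humid or sealed heating need separate checks.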